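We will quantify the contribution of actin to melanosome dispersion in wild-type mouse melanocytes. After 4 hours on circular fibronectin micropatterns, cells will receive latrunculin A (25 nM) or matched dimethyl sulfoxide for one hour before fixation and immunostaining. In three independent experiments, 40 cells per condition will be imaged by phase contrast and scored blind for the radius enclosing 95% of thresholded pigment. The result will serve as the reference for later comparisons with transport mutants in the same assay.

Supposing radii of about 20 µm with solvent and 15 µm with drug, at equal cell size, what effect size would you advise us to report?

A melanocyte settling on the fibronectin disc has four hours to spread and arrange its cytoskeleton within a circular boundary. That arrangement differs from a dendritic cell's, so its response could partly reflect the pattern. However, myosin-Va, actin and microtubules still move its melanosomes, and solvent controls and future mutants experience the same geometry. Confinement could limit extrapolation to skin, but it does not undermine a reference for this assay.

Within minutes of drug addition, latrunculin begins sequestering actin monomers. Dynamic filaments decline, and microtubule-based transport can draw pigment inward over the hour, until fixation holds it in place. The cell might also retract and mimic clustering, but that would require a loss of roughly a quarter of its radius, which equal cell size excludes. At 25 nM some actin probably survives, so the cell is measured while still spread, with its actin perturbed rather than abolished.

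The effect to report is a 5 µm decrease in the radius enclosing 95% of pigment, or 25% relative to solvent, with a confidence interval from the three experiment-level differences. Described as the effect of 25 nM latrunculin A for one hour in patterned cells, it is a suitable reference for the mutants.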